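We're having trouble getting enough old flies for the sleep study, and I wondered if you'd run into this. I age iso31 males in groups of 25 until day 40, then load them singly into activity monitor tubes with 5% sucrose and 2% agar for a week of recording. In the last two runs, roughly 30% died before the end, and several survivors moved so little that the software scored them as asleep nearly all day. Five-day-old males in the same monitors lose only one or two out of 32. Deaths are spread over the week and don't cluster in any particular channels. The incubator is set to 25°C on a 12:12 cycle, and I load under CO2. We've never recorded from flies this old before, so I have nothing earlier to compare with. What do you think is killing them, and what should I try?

I suspect ordinary ageing, made worse by a week on sugar alone. Drying food, slow recovery from CO2 and Nora virus, which can shorten life in healthy-looking stocks, come next. Your nearly motionless survivors are probably dying, which the software scores as sleep.

Next run, split the old males between sucrose agar and their usual food, loading half of each by aspirator. Use fresh, well-sealed tubes at 60 to 70% humidity, and keep siblings in vials. If those die equally fast, suspect stock health, since healthy medians can reach 70 days or more. In that case, record at day 30 for now and test old flies for Nora by RT-qPCR. If positive, rederive the stock from bleached embryos, retest and check that survival improves.

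Shorten the run to one day of acclimation plus four of recording, and load 50% extra. At both ages, exclude flies that die within two days afterwards, and check activity per waking minute to help separate sickness from sleep.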